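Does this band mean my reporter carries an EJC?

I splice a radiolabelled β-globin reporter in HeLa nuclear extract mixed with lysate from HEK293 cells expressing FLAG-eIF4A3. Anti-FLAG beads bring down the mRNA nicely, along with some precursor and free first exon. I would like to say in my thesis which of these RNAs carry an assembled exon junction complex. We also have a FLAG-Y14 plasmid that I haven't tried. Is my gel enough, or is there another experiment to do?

**Best answer**

Repeat the pulldown with and without 1% Empigen BB. In ordinary buffer, eIF4A3 also retrieves splicing complexes that have no deposited EJC, probably through spliceosomal proteins, so your bands are ambiguous. Empigen breaks that association. It spares eIF4A3 that has closed around RNA with ATP and been locked by MAGOH–Y14.

Use your Y14 plasmid too. Although Y14 is attached to RNA through its partners, the locked assembly is sturdy enough for it to recover mRNA in Empigen. You don't need UV.

1. Make four substrates: your reporter, a 3′ splice-site mutant that stalls before ligation, and a version of each with a first exon of about 15 nucleotides. Those cannot accommodate an EJC 20–24 nucleotides upstream of the junction.
2. Splice for about two hours with FLAG-eIF4A3, FLAG-Y14 or tag-only lysate present from the start, since the subunits hardly exchange afterwards.
3. Halve each uncrosslinked reaction. Bind and wash one half in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. For the other, add 1% Empigen to the binding mixture and all washes.
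4. Treat with proteinase K, extract the RNA and run it next to 12% of the input.
5. For each band, subtract the tag-only signal, divide by the input signal and multiply by 0.12. Compare the halves to see what Empigen costs you.

Both baits should retrieve normal mRNA and full-exon stalled RNA in both buffers, as the clamp forms before ligation. Short-exon stalled RNA should appear only with eIF4A3 in mild buffer. Short-exon mRNA and an intronless control should remain near background throughout.

Don't assume complete recovery, because the evidence is qualitative and limited to one substrate family in human extracts. Also, describe a resistant band as stable assembly, since it doesn't prove that the bait touches RNA.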